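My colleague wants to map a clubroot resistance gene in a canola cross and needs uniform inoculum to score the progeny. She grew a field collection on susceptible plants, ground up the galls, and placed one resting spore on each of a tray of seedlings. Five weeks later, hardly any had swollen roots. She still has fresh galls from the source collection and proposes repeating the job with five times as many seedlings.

Resting spores form by the thousand inside host cells, each apparently dominated by one genotype. Grinding mixes them, and lone spores seldom infect. She should instead loosen cells with cellulase and pectolyase, pick single intact ones, wash off free spores, and release each cell's entire contents onto its own pot of susceptible seedlings. Most pots should yield nearly pure isolates. Evidence is limited, so before mapping she should sequence each to at least 40×, retaining mixed calls, and accept only those with about 1% or fewer of called SNPs mixed.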